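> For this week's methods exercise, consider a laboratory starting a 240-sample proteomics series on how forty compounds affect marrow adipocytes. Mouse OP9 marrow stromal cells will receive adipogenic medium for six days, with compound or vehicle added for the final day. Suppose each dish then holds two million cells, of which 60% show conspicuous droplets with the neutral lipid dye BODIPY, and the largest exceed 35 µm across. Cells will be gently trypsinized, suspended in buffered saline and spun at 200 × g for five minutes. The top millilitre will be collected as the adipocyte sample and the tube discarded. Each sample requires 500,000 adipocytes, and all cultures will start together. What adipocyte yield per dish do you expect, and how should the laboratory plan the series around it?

The tempting figure is 60% of two million, or 1.2 million adipocytes, comfortably above the requirement. But that counts cells that stain, and the harvest collects cells that float, so let's see whether they are the same cells.

Trypsin should release most of them. The fattest may rupture, though gentle handling makes that unlikely to consume the whole margin. Now they are in saline at about 1.005 g/mL. Taking the usual values of roughly 0.91 for fat and 1.06 for the rest of a cell, an adipocyte has to be over a third lipid by volume just to break even.

Would these be? A cell 20 µm across with ten 4 µm droplets looks splendid with BODIPY, yet is only 8% lipid. From general knowledge of OP9 cultures, I expect mostly such young cells with multiple droplets at six days. The 35 µm figure gives me pause, since a droplet that large could certainly lift its cell, but it describes the extreme and says little about the typical one.

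So in the centrifuge most stained cells probably join the undifferentiated ones in the pellet, which is then thrown away. Spinning longer or harder cannot help a cell that is denser than the liquid. The top millilitre gets the fattest few, along with free droplets from broken cells. Worse, any compound that shifts lipid content changes which cells cross that threshold, so pooling dishes would still leave a biased comparison.

Reaching 500,000 requires about 42% recovery. My expectation is tens of thousands per dish, possibly almost none. The exact number is a guess, but I am fairly confident of a serious shortfall.

The laboratory should hold the simultaneous start and take a few dishes through the full procedure, counting intact, nucleated, BODIPY-positive cells in both the top layer and everything beneath it. If the adipocytes sink as I predict, it should replace flotation with gentle, wide-nozzle sorting of the whole suspension, and size the 240 samples on the recovery measured that way.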